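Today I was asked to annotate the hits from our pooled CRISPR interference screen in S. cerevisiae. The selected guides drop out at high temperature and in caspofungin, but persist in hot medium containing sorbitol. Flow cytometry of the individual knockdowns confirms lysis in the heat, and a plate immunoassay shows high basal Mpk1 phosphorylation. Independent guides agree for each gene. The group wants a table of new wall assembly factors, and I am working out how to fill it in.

All our filters select for wall stress, so they would also pass knockdowns that trap glycerol and strain a reinforced wall. Agreement between guides confirms the target without separating those causes.

I need to test the hits individually against a nontargeting control. I'll suspend washed log-phase cells in water at an A600 around 0.7 and record A600(t)/A600(0) with and without 150 µg/ml Zymolyase 20T. I'll also measure glycerol inside unstressed cells, scaled to density, with fps1Δ as my positive control. The causal test is to repeat each knockdown in gpd1Δ gpd2Δ cells and rescore lysis, caspofungin sensitivity and Mpk1. Both genes must go, or I could miss suppression.

Hits that digest rapidly, hold normal glycerol and remain sick go under wall assembly. Those that digest slowly, hold excess glycerol and recover go under glycerol homeostasis. Mixed results stay labeled as wall stress, particularly since remodeling can protect true wall mutants from Zymolyase. I can't predict the split, because the evidence for the pressure explanation is indirect and limited to one background.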